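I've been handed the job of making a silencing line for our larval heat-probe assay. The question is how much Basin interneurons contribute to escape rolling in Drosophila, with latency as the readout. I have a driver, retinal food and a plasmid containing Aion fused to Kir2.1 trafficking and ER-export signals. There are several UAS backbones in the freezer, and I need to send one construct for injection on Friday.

I should put this insert in the 5xUAS backbone pUAST-attB. I'll use attP2, which is workable though not proven best. Choosing 20xUAS for extra potency could delay rolling before I ever open the channel. Blue light might delay it further, and I would unknowingly measure from an impaired starting point. Dark leak and protein overload are both plausible explanations, but neither is established.

This choice is specific to the protein. If I had KCR1 with these signals, I'd request the validated 20xUAS stocks.

Because the Aion evidence covers just one neuron type, my first assay will compare unlit, retinal-fed experimental larvae with driver-only and effector-only controls. If latencies differ, I'll look for light leaks, apply 595 nm light and repeat. If they still differ, I'll lower expression.

Next I'll measure latency before opening, after 5 seconds of 460 nm light at 8 mW/cm², and after closing. Kir2.1 under the same driver will be my benchmark. If the baseline is normal, inhibition is adequate and rolling recovers, I'll stay at 5xUAS.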